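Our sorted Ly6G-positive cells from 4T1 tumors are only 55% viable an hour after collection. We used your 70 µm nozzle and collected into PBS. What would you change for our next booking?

I would switch to the 100 µm nozzle at about 20 psi and collect into medium with serum. Tumor neutrophils are fragile, and the roughly 70 psi used with a 70 µm nozzle, followed by an hour in protein-free PBS, could easily explain your losses. Book about twice the time, since the larger nozzle sorts more slowly.

Coat polypropylene collection tubes with FBS, then add 1 to 2 mL of HEPES-buffered RPMI with 20% FBS per 5 mL tube. Have the side stream aimed into the liquid, chill both sample and collection tubes, and change tubes before sheath fluid dilutes the medium more than about threefold. Afterward, spin at 300 g for 5 minutes, resuspend gently, and start your assay promptly.

Bring the cells at 5 to 10 million per mL in calcium-free and magnesium-free HBSS with 2% FBS and 1 mM EDTA, filtered just before loading. Keep the flow rate low, around 3,000 to 5,000 events per second, and gate out dead cells with DAPI.

The other likely cause is damage before sorting. Limit digestion to about 30 minutes at 37°C with collagenase IV at 1 mg/mL and DNase I at 0.1 mg/mL. Trim away necrotic tissue, and keep red cell lysis brief or skip it.

To tell these apart, measure viability before sorting, immediately after, and an hour later, alongside an unsorted aliquot held in the same medium. If both decline, work on the preparation. If only the sorted cells decline, suspect the sort or collection. Adding annexin V will reveal dying cells that still exclude DAPI. A spleen from the same mouse makes a useful control, since 4T1 spleens are full of Ly6G-positive cells and need no digestion.

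If viability stays below about 80%, try anti-Ly6G magnetic beads, which are faster and usually gentler, at some cost in purity. If you only need RNA, sort straight into lysis buffer.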